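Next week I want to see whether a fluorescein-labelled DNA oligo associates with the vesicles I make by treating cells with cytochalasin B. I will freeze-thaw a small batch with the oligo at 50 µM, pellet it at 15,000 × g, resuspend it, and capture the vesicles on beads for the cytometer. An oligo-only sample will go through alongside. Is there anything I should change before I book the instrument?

Bead fluorescence comes from oligo that is still on captured vesicles after handling, so it reflects cleanup as well as loading. That becomes a problem with small preps of HepG2 extracellular vesicles, where one ultracentrifugation after loading takes away nearly the whole signal.

Mine, though, are cytochalasin-B-induced vesicles, loaded at 50 µM and collected at just 15,000 × g. That combination keeps a clear signal, whatever lies behind the HepG2 loss. I will pellet as planned, compare the beads with my oligo-only sample, and book the cytometer.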